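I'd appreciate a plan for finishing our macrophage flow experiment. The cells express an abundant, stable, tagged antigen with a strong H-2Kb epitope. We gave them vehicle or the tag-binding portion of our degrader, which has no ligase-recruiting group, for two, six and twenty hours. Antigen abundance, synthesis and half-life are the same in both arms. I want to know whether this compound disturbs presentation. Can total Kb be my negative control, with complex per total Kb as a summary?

Yes, both are reasonable here. The time to avoid them is when a treatment rapidly destroys a large store of antigen carrying a strong epitope. The extra peptides can then increase surface Kb itself, so a specific response looks like a failed control and the ratio understates induction.

Your compound recruits no ligase, and the antigen is made and turned over at its usual rate. There is therefore no burst of antigen-derived peptide to lift the total, however abundant the protein is.

Gate live single cells and keep staining and instrument settings constant. Subtract the fluorescence of stained antigen-free cells from the complex signal, and subtract the appropriate staining background from total Kb. At each time, compare compound with matched vehicle across independent cultures. Plot both measurements and their ratio, with confidence intervals.

Expect Kb to stay flat. If it shifts, investigate staining variation or a general drug effect in the usual way. If both signals match vehicle, report that you detected no disturbance of presentation at this dose.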